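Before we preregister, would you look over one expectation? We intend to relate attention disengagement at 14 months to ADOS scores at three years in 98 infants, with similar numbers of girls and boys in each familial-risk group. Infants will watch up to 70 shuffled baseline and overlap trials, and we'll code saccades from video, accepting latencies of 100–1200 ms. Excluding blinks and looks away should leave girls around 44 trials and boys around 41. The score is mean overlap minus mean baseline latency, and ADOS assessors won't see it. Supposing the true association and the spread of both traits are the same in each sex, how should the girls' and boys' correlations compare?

If the correlations came out misleadingly different, one thing blinding couldn't catch would be noisier scores in boys, who contribute fewer trials. But fewer trials make a mean less precise without shifting it, and 41 versus 44 adds only about 7% to error variance. As a rough illustration, a reliability of 0.70 in girls becomes 0.685 in boys, turning an observed correlation of 0.300 into 0.297. You would need something like half the trials to get a noticeable gap.

Which trials are lost could matter more, since the 1200 ms cutoff removes the slowest overlap responses and could flatten the scores of the stickiest infants. With the same rule and similar trait distributions, though, that should affect both sexes about equally. Nothing here suggests otherwise, and you can confirm it by tabulating failures to disengage by sex.

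Your expectation should be essentially equal correlations, both somewhat weakened by measurement error. With about 49 infants per sex, the standard error of their difference is roughly 0.2, so the sample values could easily differ by that much by chance. Preregister no sex difference, and assess it with a direct comparison of the two correlations.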